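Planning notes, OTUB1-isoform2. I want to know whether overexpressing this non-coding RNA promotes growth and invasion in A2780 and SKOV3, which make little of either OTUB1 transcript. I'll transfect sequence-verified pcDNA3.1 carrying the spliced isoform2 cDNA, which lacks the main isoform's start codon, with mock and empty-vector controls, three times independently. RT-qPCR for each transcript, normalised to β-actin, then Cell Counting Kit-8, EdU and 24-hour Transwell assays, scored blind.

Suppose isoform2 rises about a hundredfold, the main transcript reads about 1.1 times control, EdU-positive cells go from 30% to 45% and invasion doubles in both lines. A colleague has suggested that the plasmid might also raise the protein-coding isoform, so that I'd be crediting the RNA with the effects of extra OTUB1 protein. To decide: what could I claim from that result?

I could claim that overexpressing OTUB1-isoform2 promotes proliferation and invasion in both A2780 and SKOV3 cells, without appreciably raising the protein-coding transcript.

My colleague's explanation needs the plasmid either to make OTUB1 itself or to induce the endogenous gene. The insert is a sequence-verified, already spliced cDNA lacking the main start codon, so it cannot supply the normal protein. Induction should show in the transcript-specific qPCR, and 1.1 times control is within ordinary assay variation. Even if real, it would be a 10% rise from a low baseline, beside a hundredfold rise in isoform2. Extra OTUB1 is therefore an unlikely explanation.

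The empty-vector and mock controls account for the backbone and transfection. EdU labelling rising from 30% to 45% means half as many cells again are synthesizing DNA, and the Cell Counting Kit-8 curves should follow. That growth advantage is too small to double cell numbers relative to control in 24 hours, so the Transwell result supports increased invasion as well. I'll report both as effects of isoform2 overexpression in these two lines.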